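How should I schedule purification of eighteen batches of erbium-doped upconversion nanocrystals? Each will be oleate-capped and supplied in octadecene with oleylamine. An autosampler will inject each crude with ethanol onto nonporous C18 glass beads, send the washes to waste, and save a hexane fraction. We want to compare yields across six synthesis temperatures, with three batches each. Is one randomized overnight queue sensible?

Best answer: Before fixing the queue, notice that every yield depends on a stationary surface catching particles while their surrounding oil is being dissolved. When wetting does the catching, losing the oil means losing retention, and precipitation is no substitute.

That is what ethanol does with CdSe/ZnS crude on these beads. For your material it remains a suspicion, but uncaptured particles would go straight into the waste bottle. Yields would read low, and differences in capture could pass for effects of temperature. Randomizing would not reveal this.

Put a solvent test first in the schedule. Shake crude from each temperature with beads and methanol, repeat with ethanol, and locate the particles using enclosed near-infrared excitation. If the method transfers, methanol should leave the oil undissolved and spread over the beads, making them luminesce.

In that case, program methanol for both conditioning and loading. Set the washes from VE, the volume in which 99.5% of an injected dye emerges: about 2 VE of methanol, then about 0.5 VE of ethanol, then elution with hexane. Supervise one run with all fractions saved, and trim the ethanol step if it carries particles out, before starting the randomized queue.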